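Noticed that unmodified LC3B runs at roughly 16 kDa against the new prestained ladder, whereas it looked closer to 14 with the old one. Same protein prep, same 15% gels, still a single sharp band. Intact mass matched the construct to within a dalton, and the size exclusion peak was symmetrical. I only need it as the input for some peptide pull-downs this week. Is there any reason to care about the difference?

No, go ahead with the pull-downs. Prestained markers carry dyes that alter their migration, and their assigned sizes depend on the manufacturer and gel system, so a 2 kDa disagreement between ladders is ordinary. LC3B also commonly runs a little above its calculated mass. Your intact mass is a far better measure of identity, and the single sharp band and symmetrical peak give no reason to suspect the prep.

Just run an input lane beside the pull-downs and identify LC3B by that band, noting which ladder you used so the gels are easy to compare later.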